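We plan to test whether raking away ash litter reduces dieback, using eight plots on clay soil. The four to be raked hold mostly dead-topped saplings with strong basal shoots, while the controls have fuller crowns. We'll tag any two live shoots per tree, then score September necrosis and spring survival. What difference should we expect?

**Best answer:** Your groups offer different material to sample, and any difference in that material will be credited to the treatment. Tissue engineers meet this when two detergents are tested on different regions of pig gut: cells survive better on the smooth region, which can reverse the detergents' ranking.

Your raked plots will supply more collar sprouts, so raking may look helpful even if it does nothing.

Very vigorous ash shoots with over 20 leaves can have much less necrosis and mortality than ordinary shoots, despite their sick hosts. Nobody knows why, and the evidence is slim. Randomise raking among plots with similar crown damage, and tag two branch terminals per sapling. Record origin and leaf count, estimate the raking effect from ordinary shoots, and report vigorous sprouts separately.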